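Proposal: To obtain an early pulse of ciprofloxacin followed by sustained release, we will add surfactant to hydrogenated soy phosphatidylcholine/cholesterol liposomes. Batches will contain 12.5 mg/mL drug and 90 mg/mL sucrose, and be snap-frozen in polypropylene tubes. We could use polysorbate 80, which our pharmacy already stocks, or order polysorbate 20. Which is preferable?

Review: Convenience can decide between near relatives only if they are equivalent at every stage, including storage. Ingredients that coexist happily as liquids may behave quite differently once frozen, and a stabilizer is no guarantee. Here the convenient choice risks the whole batch, along with a mistaken verdict that the liposomes cannot be frozen with surfactant.

Order polysorbate 20. It shares with Brij 30 an unexplained compatibility that polysorbate 80 lacks, since the latter agglomerates the lipid even in sucrose. Screen 0.05%, 0.1% and 0.2%, expecting about a tenth to a third of the drug to be free after thawing. Inspect immediately and at thirty minutes, discarding any formulation that settles or grows cloudier. Use the concentration to set your pulse, and plan the sustained phase around roughly half the unfrozen release rate, because freezing crystallizes the drug that remains inside.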